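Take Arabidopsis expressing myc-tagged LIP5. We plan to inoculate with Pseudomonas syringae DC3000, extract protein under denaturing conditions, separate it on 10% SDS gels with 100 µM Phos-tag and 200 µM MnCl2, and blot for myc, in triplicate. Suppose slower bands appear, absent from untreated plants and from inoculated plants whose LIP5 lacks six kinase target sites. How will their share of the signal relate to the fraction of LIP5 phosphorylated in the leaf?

Phos-tag, loaded with manganese, binds phosphate groups and holds back phosphorylated proteins as they move through the gel. The myc antibody recognises the same tag on every form, so each molecule contributes about equally to the signal, however many phosphates it carries. Denaturing extraction stops kinases and phosphatases quickly, preserving the proportions present in the leaf.

Could the slower bands be some other modification, or a quirk of migration? We would need that effect to appear only after inoculation and also to depend on the six kinase sites. A gel artefact would not follow that pattern, and phosphorylation explains it directly on a gel designed to retard phosphoproteins, so we can read the bands as phosphorylated LIP5.

Their share of the signal will therefore approximate the fraction of tagged LIP5 phosphorylated in the sampled tissue. With the usual EDTA soak before transfer and an unsaturated exposure, we divide the summed slower bands by the total LIP5 signal in each lane and average the three replicates. A share of 30% means that roughly three molecules in ten are phosphorylated.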